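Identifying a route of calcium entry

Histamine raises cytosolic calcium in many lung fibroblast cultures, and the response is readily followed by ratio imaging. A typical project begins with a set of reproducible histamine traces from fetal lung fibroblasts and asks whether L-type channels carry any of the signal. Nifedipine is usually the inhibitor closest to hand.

Nifedipine alone may raise fibroblast calcium at 1 µM, so unrecorded pretreatment can counterfeit inhibition. Because evidence is sparse, check each culture.

First apply about 50 mM KCl in place of equimolar NaCl. If histamine-responsive cells show no entry, L-type involvement is unlikely. If entry occurs, record fresh cells for two minutes without drug and throughout five to ten minutes with it, alongside vehicle controls. Add histamine only when the trace remains level. A rise makes nifedipine unsuitable, and calls for a structurally unrelated blocker screened in the same way.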